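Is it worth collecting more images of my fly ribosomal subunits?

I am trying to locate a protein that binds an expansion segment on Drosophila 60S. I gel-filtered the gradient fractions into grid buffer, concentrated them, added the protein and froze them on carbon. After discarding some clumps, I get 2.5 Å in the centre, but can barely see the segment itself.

Isolated subunits can clump and become disordered at their edges once sucrose is removed, even when the centre resolves well. More images would not repair that damage. Omit gel filtration, concentrate fresh fractions in about 12% sucrose, and freeze at about 1.2%, allowing for the volume of added protein. Compare the old and new maps at around 6 Å using equally many particles. If the segment reappears, the preparation was probably responsible. Support for these levels is thin and comes from human subunits, so check nearby concentrations for dispersal and contrast.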